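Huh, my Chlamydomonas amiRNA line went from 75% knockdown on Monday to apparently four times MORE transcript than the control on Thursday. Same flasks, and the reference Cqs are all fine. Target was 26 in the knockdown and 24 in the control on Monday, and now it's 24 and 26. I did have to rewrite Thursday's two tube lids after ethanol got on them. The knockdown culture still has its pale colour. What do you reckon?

I reckon Thursday's two tubes got swapped when you rewrote the lids. The Cqs are an exact mirror of Monday's, and two cycles is fourfold, so switching them back gives you the same 75% knockdown. The reference wouldn't reveal a swap because it's similar in both samples, and the pale colour suggests the line is still silenced.

To confirm it, take fresh samples from both flasks, extract RNA and repeat the qPCR, with Monday's cDNA alongside if you have some. I'd expect about 26 for the knockdown and 24 for the control again. Rerunning Thursday's tubes would just reproduce the mix-up, so record those as a suspected swap and use the fresh result.

For next time, label the side of each tube as well as the lid with an ethanol-resistant marker, or give the knockdown a different tube colour.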